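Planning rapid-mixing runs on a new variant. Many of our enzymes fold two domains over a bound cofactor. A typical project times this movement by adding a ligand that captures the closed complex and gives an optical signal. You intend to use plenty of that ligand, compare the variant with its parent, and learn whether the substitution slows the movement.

Every rate in this plan passes through one ligand's chemistry. In horse liver H51Q alcohol dehydrogenase with NAD+, a slow pyrazole-specific step mimics impaired closure. Elsewhere, consider a slow single-trap rate unassigned.

1. Choose at least two chemically different traps, because excess ligand cannot hurry a first-order step after binding.
2. Vary cofactor and each trap with both proteins, so that you compare limiting rates.
3. Fit globally, because constants before trapping must agree across traps.
4. When a faster trap largely removes the defect, stop attributing it to closure before trapping, and base your model-dependent closure estimate on that trap.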